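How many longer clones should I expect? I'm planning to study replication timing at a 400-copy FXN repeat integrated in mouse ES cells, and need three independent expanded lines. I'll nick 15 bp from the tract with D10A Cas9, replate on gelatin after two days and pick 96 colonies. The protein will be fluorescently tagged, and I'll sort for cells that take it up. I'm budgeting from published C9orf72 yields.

Poor delivery is the usual fear, but sorting for uptake takes care of that.

The weak point is a yield borrowed from a different target. When an event arises from the cell's handling of a lesion, its frequency belongs to that lesion in that sequence, and may not survive a change in either. Your budget comes from a hexanucleotide repeat, while your cells carry a triplet. Nicking expands C9orf72, yet can give no detectable expansion at FXN or TCF4. The reason is unknown, and rare events or success with another guide remain possible. Still, be prepared for zero among your 96, which would leave you no lines to compare.

Your better prospect is a single double-strand break beside the FXN tract, made with wild-type Cas9. This need not collapse the repeat: about nine clones in ten keep their length, and roughly 3% gain 100–240 copies. At that rate, 96 colonies would average only about three hits and would often fall short, so pick 200–300 for an expected six to ten.

Use about 120 pmol of protein precomplexed with 230 pmol of guide for two million cells, and pick ten days after electroporation. The rate is loosely established and labs disagree, so size the first plate alongside untreated subclones and revise your numbers. Confirm each apparent gain by long-read sequencing before measuring its replication timing.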